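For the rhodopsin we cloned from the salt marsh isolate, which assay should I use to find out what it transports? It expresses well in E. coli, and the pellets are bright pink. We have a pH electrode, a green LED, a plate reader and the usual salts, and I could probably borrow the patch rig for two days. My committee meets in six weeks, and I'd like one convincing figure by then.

Use the pH electrode on cell suspensions. Wash retinal-supplemented cells three times in unbuffered 100 mM NaCl and resuspend to an OD600 near 8. Let the baseline settle in darkness, illuminate for three minutes, then repeat with 10 to 30 µM CCCP.

Acidification abolished by CCCP indicates outward proton pumping, while alkalinization abolished by it indicates inward proton pumping. Alkalinization that survives or grows suggests sodium or chloride pumping. To separate those, repeat in KCl and sodium sulfate: a sodium pump loses its alkalinization in KCl, a chloride pump in sulfate.

For the figure, show all three salts with and without CCCP, using three independent cultures and an empty vector control. Shield the electrode from light and hold the temperature steady. Save patching for voltage dependence, since it requires establishing mammalian expression.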